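Does everything that purifies with a protein complex belong to it? Photosystems carry along variable amounts of loose carotenoid, which absorbs light alongside their built-in pigments and distorts comparisons between mutant and wild type. Another gentle density gradient can shed it. In general, passengers count as components until something separates them.

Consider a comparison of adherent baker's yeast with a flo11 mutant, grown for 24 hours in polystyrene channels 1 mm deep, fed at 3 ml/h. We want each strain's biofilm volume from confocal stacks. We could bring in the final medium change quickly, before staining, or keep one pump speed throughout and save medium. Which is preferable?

The stacks, like the spectra, will include any passengers. Yeast cells sink readily, so we should suspect that slow flow leaves them lying on the plastic, inflating the mutant's volume and hiding part of its defect. How much must be measured.

Choose the quick change, and make it a calibrated flush, the counterpart of the extra gradient. On spare wild-type channels, increase flow stepwise until drifting cells are gone and retained volume plateaus without tearing. Give every channel that same rate and duration, using medium at growth temperature. Compare the same fields before and after: if settling matters, the mutant should lose proportionally more. Apply a viability stain suited to yeast before describing the remaining clumps as biofilm.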